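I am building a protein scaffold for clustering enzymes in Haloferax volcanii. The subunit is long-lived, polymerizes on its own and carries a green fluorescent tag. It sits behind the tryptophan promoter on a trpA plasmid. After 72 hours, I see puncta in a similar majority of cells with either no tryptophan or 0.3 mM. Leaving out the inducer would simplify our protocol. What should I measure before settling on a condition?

Measure how bright the puncta are and whether they clear during growth. The promoter leaks in stationary phase, and a little polymerizing protein probably makes a visible spot. Similar percentages can therefore conceal foci that differ about tenfold in brightness.

1. Image both cultures and plasmid-free cells with the same settings, avoiding saturation.
2. Record puncta per cell, their size and their intensity. Leak tends to give several faint specks, whereas continuous induction gives one large, bright body.
3. Calculate each cell's mean pixel value minus background, and plot it on a logarithmic axis.
4. Dilute both cultures into fresh medium, keeping their tryptophan levels, and image at 0, 6, 12 and 18 hours.

Expect the uninduced specks to disappear within about 12 hours. Bright bodies that persist are probably aggregates, so do not count them as working scaffold. If you find them, start from a tryptophan-free preculture and induce at dilution, titrating between 0 and 0.25 mM.

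The evidence covers a single fusion and lacks biochemical confirmation of aggregation, so let your own time course decide.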